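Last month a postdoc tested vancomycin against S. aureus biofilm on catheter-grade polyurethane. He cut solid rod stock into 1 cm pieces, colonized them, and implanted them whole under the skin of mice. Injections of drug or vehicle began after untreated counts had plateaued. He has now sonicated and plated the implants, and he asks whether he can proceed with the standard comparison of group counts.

He can proceed. The concern with this kind of experiment arises when the implant is hollow. A tube under the skin has no flow, and host tissue and immune cells can seal bacteria inside, where a systemic drug may reach them poorly. That is the reason for splitting tubing lengthwise before inoculation and placing its lumen down against the tissue.

His pieces were solid rods. They have no channel to become blocked, and their biofilm grew on the outer surface, already facing the host. Splitting them would uncover no hidden population, so implanting them whole was appropriate and no surgery needs to be redone on that account.

He should convert each count to log10 CFU, average the pieces from each mouse, and subtract the vancomycin group's mean from the vehicle group's mean. The confidence interval should be based on the number of mice. Whether the difference is large or small, he can report it as the effect of that regimen on surface biofilm, and confirm it with the usual independent repeat.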